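Can a negative result be both reproducible and wrong? DNA extracted from cat faeces often retains substances that inhibit PCR. An infected animal can test negative for intestinal parasites time after time, because every repeat includes the inhibitors.

Dye tests can likewise keep missing positively charged surfactants in seawater extracts. Negatively charged surfactants in the same vial conceal them, probably by pairing with them and excluding the dye. Repetition cannot average away interference that belongs to the sample.

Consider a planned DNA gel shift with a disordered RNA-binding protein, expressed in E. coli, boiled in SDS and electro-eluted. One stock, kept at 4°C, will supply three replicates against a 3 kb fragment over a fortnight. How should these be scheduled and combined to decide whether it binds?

Every replicate inherits whatever the stock contains, so all could read low together. The interfering substance here is bacterial RNA, which can persist through this purification and hide DNA binding. It can also disappear within days of refrigeration, so averaging early and late gels could blur a real shift.

Make each replicate a same-day comparison of RNase-treated and mock-treated aliquots of equal age. Titrate 0.1–0.8 µg of each against 10–15 ng DNA, including DNA with RNase alone and both aliquots without probe. Analyse within pairs, counting a negative only when the treated protein is soluble and free of RNA. Leave time to try anion exchange, or on-column urea washes with refolding, if digestion fails either test.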